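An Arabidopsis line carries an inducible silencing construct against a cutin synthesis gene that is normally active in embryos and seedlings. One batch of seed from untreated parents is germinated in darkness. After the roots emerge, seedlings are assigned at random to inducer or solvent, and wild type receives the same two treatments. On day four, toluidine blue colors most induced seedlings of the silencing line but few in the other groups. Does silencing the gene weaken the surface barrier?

The appropriate test follows from how a seedling comes to be blue.

1. Toluidine blue is hydrophilic, and a working cuticle largely keeps it out during a brief exposure. Color therefore indicates permeability at the moment of staining.

2. That permeability has two possible histories. The embryo may never have sealed properly, or the barrier may have failed after germination, perhaps under the strain of rapid expansion.

3. In a mutant that lacks a gene throughout life, both histories are possible, and a blue seedling cannot distinguish them. A claim about seed development then requires staining dissected embryos. These must be fully expanded but not yet dry, since even wild type only begins to exclude dye around mid torpedo.

4. In this experiment, the silencing line's two groups came from one seed batch and were separated only after root emergence. Their embryonic cuticles formed under the same conditions, before any inducer was present. The treatment cannot have changed embryogenesis.

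5. Any difference caused by induction must therefore have arisen after germination. Seedlings are the right material, and dissecting embryos would add nothing to this comparison.

6. The usual procedure follows. Flood all four groups on day four with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, wait one minute, rinse gently, and photograph. For each replicate plate, divide the number stained by the number examined, and note how far the color extends.

7. Subtract the stained fraction with solvent from the stained fraction with inducer, separately for each genotype. The wild-type difference estimates the effect of the inducer itself. A clearly larger difference in the silencing line points to the knockdown, provided that the transcript has indeed fallen.

The observed pattern thus supports the straightforward reading: silencing the gene after germination weakens the seedling's barrier to this dye.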